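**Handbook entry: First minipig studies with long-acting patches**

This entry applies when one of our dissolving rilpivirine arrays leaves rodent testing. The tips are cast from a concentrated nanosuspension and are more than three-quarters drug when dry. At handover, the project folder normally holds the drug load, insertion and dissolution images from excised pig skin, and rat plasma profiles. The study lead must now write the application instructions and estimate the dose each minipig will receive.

1. **Compare 24, 48 and 72 hours of wear in live minipigs, using the final dressing.** These poorly soluble tips can take days to detach. Copying the rat schedule may leave almost no depot, which a modest dose correction cannot cover.
2. **Reserve excised skin for screening.** Buffer soaking probably speeds dissolution.
3. **Inspect removed arrays microscopically and assay them, along with dressings and wipes.** Retained, drug-rich tips justify trying longer wear. Where possible, image insertion to exclude shallow penetration.
4. **Collect plasma before and soon after removal, daily for a week, then weekly.** Continued exposure indicates a depot. The assay should accommodate delivery from below 1% to around 60%.
5. **Divide the patch's plasma curve area per milligram loaded by the intravenous area per milligram injected.** This gives the absorbed fraction, whereas load minus residual gives only a ceiling. Assay site skin for unabsorbed drug.
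6. **Select the shortest tolerated wear giving vanished tips, stable residuals and lasting exposure.** Supporting evidence is limited, so each formulation needs this check.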